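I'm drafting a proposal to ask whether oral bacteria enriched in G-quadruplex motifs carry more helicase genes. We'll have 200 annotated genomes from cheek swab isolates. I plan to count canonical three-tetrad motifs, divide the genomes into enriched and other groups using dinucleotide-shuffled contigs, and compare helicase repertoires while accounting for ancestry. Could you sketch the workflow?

Your grouping variable rests entirely on a contig-wide shuffle. For oral bacteria, something like four-fifths of the enriched group will switch sides if the null retains composition within 1-kb windows. Any helicase association could therefore concern local composition, so examine the labels first.

Prepare 10–50 whole-contig shuffles per genome and, initially, as many within non-overlapping 1-kb windows, preserving dinucleotides in both. Use one scanner throughout. Compare real counts with each average by one-sided Poisson tests, correcting across genomes with Benjamini–Hochberg.

Separate genomes enriched under both nulls, those whose local expectation moves clearly toward the real count and removes the call, and those enriched under neither. Mark changed verdicts with nearly unchanged expectations as borderline. For any excess, record which motif sequences recur.

Keep the second group distinct from your negatives. Its excess might reflect diffuse G-rich DNA or repeats and clusters, and the local null may swallow real signal. Then run your ancestry-adjusted helicase comparison under each null's labels, and commit in the proposal to reporting both.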